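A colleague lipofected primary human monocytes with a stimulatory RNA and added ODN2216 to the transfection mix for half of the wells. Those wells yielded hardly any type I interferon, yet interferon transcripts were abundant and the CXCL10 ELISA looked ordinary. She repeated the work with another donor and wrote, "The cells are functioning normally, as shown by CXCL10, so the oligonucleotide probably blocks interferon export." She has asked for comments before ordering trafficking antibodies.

The CXCL10 argument does not hold. Lipofected ODN2216 can suppress translation broadly and reduce viability while CXCL10 keeps being made. Before buying antibodies, measure viability and profile polysomes at about eight hours, alongside a control oligonucleotide whose terminal guanines are replaced by thymines. Look for overall polysome loss, then use spike-normalised RT-qPCR to see whether IFNB1 enters lighter fractions as CXCL10 enters heavier ones. If cells are scarce, puromycin incorporation tests the global effect alone. Direct evidence comes from THP-1 cells, so your monocytes need this check. Pursue export if translation proves normal.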